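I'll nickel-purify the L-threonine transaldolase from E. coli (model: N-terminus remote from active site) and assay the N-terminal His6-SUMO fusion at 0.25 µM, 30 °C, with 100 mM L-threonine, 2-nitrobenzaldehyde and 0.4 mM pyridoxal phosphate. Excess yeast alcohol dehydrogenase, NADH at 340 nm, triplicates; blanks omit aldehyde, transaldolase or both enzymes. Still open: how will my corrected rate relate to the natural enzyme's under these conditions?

The transaldolase uses pyridoxal phosphate to cleave threonine, releasing acetaldehyde, then adds the remaining glycine unit to 2-nitrobenzaldehyde. Excess dehydrogenase consumes one NADH per acetaldehyde, so the initial slope reports threonine turnover. The blanks lacking transaldolase or both enzymes account for direct aldehyde reduction and drift, while the aldehyde-free blank shows cleavage without acceptor.

Could His6-SUMO change that rate? It would have to block substrate access or disturb folding or assembly. SUMO is a small, independently folding domain that usually helps solubility, and the model places its attachment point far from the active site. I have no reason to expect an appreciable effect, or to cleave it for this assay.

My corrected rate should therefore be close to the natural enzyme's under the same conditions. I'll divide the blank-corrected absorbance loss per minute by 6,220 M⁻¹ cm⁻¹, the path length and 0.25 µM, using the fusion's mass to calculate enzyme concentration. In a 1 cm cell, about 0.093 absorbance units per minute corresponds to one turnover per second.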